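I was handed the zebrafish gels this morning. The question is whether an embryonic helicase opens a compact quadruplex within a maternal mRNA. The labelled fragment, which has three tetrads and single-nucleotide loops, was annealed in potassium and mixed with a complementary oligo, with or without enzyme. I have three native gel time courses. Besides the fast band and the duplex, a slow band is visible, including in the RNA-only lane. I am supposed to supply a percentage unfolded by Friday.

That slow band appears without protein, so it could be intermolecular quadruplex. I'll see whether annealing in lithium weakens it. It could feed all the duplex while this very stable monomer stays shut, so product won't give me my percentage. I need every band as a fraction of its whole lane. Calling the monomer's fraction m, I'll report 1 − m(t)/m(0) and compare it with the oligo-only control across replicates. If m holds steady, my answer is that no intramolecular unfolding was detectable, whatever the duplex does.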